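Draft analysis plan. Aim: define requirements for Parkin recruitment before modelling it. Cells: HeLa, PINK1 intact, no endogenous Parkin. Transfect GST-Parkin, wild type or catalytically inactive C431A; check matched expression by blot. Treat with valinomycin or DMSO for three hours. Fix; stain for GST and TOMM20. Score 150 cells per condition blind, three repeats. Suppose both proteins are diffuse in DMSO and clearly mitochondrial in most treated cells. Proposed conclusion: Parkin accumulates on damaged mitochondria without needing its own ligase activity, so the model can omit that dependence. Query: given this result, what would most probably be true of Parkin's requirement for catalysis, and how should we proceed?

Could endogenous Parkin be supplying the missing activity? These HeLa cells have none. Could C431A still be active? It lacks the cysteine that carries ubiquitin, so I dismiss that. What about unequal expression or biased scoring? The blot and blinding make both small concerns. The diffuse DMSO staining also argues against simple aggregation.

Then how does an inactive protein reach mitochondria? PINK1 phosphorylates ubiquitin already on the outer membrane, and Parkin binds it. Normally, active Parkin then adds more ubiquitin, which PINK1 phosphorylates to make more binding sites. Without that feedback, I would expect weak recruitment. Clear accumulation in most cells surprises me.

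Could anything in the construct replace the feedback? Yes, GST forms dimers. Each dimer would carry two phosphoubiquitin binding sites and could hold on to a sparse signal that a monomer would soon leave. A bulky tag at the amino terminus may also loosen Parkin's autoinhibition. Would the controls reveal this? No. The binding would still need damage, so DMSO would stay diffuse. Wild type carries the same tag, and a single three-hour endpoint could hide a large difference in rate.

What do I conclude? The result would show that GST-Parkin can accumulate without catalysis. Native Parkin most probably still needs its ligase activity for robust recruitment. I am fairly confident of that, and somewhat less sure that dimerisation explains the bypass.

I would keep the catalytic feedback in the model. Before dropping it, I would compare untagged wild type and C431A over a time course, using a Parkin antibody and running the GST versions alongside. If untagged C431A stays mostly diffuse or lags badly, the tag was masking the requirement.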